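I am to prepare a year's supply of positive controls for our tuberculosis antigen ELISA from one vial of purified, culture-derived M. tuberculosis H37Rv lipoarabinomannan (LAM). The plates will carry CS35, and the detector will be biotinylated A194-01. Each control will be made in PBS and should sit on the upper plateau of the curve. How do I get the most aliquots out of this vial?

The detail that matters is that CS35 will capture this LAM from buffer, with A194-01 on top. In that arrangement, deacylated LAM reaches the plateau at roughly an eighth to a tenth of the native concentration, so simply diluting the vial would waste most of its potential. The likeliest reason is that base clears esters that hide arabinan epitopes, though it may also break up aggregates.

I will put one portion in 0.25 N NaOH, trying two hours at 37 °C to begin with, then neutralize and desalt it. A smaller portion gets identical handling without base. I need to match them by recovered carbohydrate, or desalting losses will skew the comparison.

Both go onto blocked CS35 wells in twofold steps from 12.5 ng/mL, followed by biotinylated A194-01 at 250 ng/mL, streptavidin-HRP and TMB. I must not shortcut this by coating the LAM itself on plastic, where treatment sharply weakens the CS35 signal.

I will aliquot the deacylated stock at a concentration safely on its plateau and label it for capture assays only.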